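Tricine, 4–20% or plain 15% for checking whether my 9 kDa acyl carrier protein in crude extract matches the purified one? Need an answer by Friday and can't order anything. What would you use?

I'd use Tricine, since it resolves 9 kDa well clear of the dye front. Pour a 16% gel with a 4% stack, start at 30 V, then run at 100 to 150 V. Without Tricine on the shelf, use the 15% and stop early. The 4–20% is best only if you also need larger proteins.

Load 0.5 to 1 µg purified protein, 10 to 20 µg extract, and a mixture, all with fresh DTT. Crude extract may slow a small protein, so keep the same extract load in the mixture. One sharp, stronger band there supports a match, even if it sits slightly above the pure protein. Fix before Coomassie staining, and include uninduced extract if available, alone and spiked with standard. Native levels will probably need a western on 0.2 µm membrane.

Acyl carrier proteins often run high, so trust your standard mixed into extract over the ladder. Apo, holo and acylated forms can also migrate slightly differently.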